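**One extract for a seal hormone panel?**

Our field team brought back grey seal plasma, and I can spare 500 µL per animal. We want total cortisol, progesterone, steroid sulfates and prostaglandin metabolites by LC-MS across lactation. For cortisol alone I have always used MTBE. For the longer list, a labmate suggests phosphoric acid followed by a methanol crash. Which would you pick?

Much of the steroid in plasma rides on proteins, so whatever pellets those proteins can remove hormone too. Phosphoric acid sounds like a cure but can reduce recovery. MTBE is no escape, as you should expect to lose essentially all conjugates and most prostaglandin metabolites.

I would digest the carriers first. After equilibrating your 500 µL with internal standards, bring it to 0.4 mg/mL proteinase K and 5 mM CaCl2. Leave out the acid and shake well for 15 minutes at 37 °C.

Next, shake with 250 µL of 0.1 M ZnSO4 plus 500 µL of cold methanol, and spin at 3,200 × g, allowing 10 minutes at 4 °C for each. Dilute 750 µL of supernatant to 1.2 mL with water, which leaves roughly 25% methanol. Apply that to 20 mg of conditioned HLB, rinse with water followed by 5% acetonitrile, and collect in acetonitrile, using 1 mL apiece.

I can't promise how much you will gain in seals. Split a pool and compare native peak areas with and without enzyme before using individual samples.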